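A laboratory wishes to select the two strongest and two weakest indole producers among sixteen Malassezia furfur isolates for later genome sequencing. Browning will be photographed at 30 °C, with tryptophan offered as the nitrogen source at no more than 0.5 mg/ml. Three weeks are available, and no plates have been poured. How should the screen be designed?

Making one compound the nitrogen source means rebuilding the medium, and other necessities are easily dropped along the way. Output is then limited by whatever runs short. Isolated mouse muscle illustrates this: stretch detectably raises protein synthesis in complete medium but not in a buffer with glucose and amino acids, possibly because some nutrient is lacking.

Here the tempting simple base is traditional Tween 80 agar. It can leave a capable isolate pale, so the laboratory could sequence a falsely labelled weak producer. Browning depends on strain, a separate carbon source and inorganic sulfur, though the agar's lack of added sulfur is not a proven cause.

Use peptone-free mDixon: per litre, 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. Score a tryptophan series against tryptophan-free controls on days 4 and 8. Retest pale isolates on sulfate-containing glucose, salts and lipid medium, and accept only those that grow comparably, stay pale on both and are low in indoles by LC-MS.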